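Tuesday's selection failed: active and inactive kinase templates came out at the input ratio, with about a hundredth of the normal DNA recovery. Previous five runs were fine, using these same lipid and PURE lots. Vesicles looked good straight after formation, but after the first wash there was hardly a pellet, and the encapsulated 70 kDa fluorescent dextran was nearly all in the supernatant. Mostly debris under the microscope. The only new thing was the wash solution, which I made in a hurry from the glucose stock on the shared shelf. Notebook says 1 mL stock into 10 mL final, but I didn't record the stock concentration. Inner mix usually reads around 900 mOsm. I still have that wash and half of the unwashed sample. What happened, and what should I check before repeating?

Your wash was almost certainly too dilute and burst the vesicles osmotically. A tenfold dilution would need a roughly 9 M stock to reach 900 mOsm, which is beyond glucose's solubility at room temperature. A 1 M stock would give about 100 mOsm, and even 40% glucose only about 220. Lysis explains the free dextran, debris and poor recovery, and the input ratio probably reflects residual unselected DNA.

Measure the saved wash and your inner mix on the osmometer. Then dilute small aliquots of unwashed sample into the suspect wash and a freshly matched one, and image both before and after spinning. Dextran loss only in the old wash confirms it. If the old wash unexpectedly reads near 900, suspect the wrong bottle or detergent contamination and remake it from powder.

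For the repeat, use your previous recipe, or start around 0.8 M glucose, less if it includes buffer and salts. Adjust to within about 20 to 30 mOsm of the inner mix, erring slightly high, and write the reading on the bottle.

The unwashed half may still save Tuesday's run. If it retains dextran and has completed its reaction, wash it in the matched solution and carry on. If it has been sitting unreacted, make a fresh prep, because the PURE will probably have lost activity.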